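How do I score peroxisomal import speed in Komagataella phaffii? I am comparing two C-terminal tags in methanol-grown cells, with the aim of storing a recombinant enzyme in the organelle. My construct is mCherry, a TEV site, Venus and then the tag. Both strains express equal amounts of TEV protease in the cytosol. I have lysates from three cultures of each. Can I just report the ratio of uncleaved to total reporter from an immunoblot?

That ratio can undercount import and blur the tags together. Imported reporter may still be cleaved, probably because peroxisomes let substrate-bound protease through. Use live confocal imaging, since mCherry that arrived stays put even when cut.

Segment peroxisomes on Venus. Let B be the background-subtracted ratio of mean peroxisomal to mean cytosolic mCherry. Then estimate the imported fraction as Bv/(Bv + 1 − v), with higher meaning faster. Methanol greatly enlarges peroxisomes, so determine v yourself for each strain, as mean peroxisome volume times number per cell, divided by cell volume.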